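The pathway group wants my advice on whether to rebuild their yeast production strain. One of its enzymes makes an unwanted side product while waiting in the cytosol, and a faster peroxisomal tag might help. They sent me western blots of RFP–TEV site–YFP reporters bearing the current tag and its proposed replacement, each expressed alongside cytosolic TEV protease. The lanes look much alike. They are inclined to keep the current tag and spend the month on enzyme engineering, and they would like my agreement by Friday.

What catches my eye is that the destination is a peroxisome, which takes in folded proteins together with whatever is bound to them. TEV could ride in on the reporter and finish cutting there. These lanes could therefore conceal a tenfold difference in the fraction imported, and I cannot use them to reject the replacement.

I need the location of RFP, since it remains inside even if it is cut after arrival. I will request live confocal images at a matched protease level that leaves measurable RFP in both compartments, plus protease-free controls to confirm complete import. Using YFP to find peroxisomes, I will subtract background and divide their mean RFP brightness by that of the cytosol to get B. The imported fraction is then f = Bv/(Bv + 1 − v). Here v is the peroxisomal share of cell volume, roughly 0.0085 in glucose, which I must re-estimate if their strain has altered peroxisome abundance.

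Protease entry is only an inference, so I will also check whether f exceeds the blot's intact fraction. If the replacement gives a clearly higher f, I will recommend trying it on their enzyme.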